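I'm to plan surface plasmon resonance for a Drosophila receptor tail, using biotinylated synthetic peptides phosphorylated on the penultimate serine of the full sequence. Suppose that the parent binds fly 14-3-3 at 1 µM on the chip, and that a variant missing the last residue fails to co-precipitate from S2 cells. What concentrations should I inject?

My only clue comes from an edit that could break two things, with both losses charged to one. Shuffling a simulated neural network is similar: it erases learned wiring but probably also destabilises firing, exaggerating the wiring's value.

My residue may matter to the kinase too. The chip bypasses that step, so assuming negligible affinity could put my whole series too high.

In a mammalian channel tail, this deletion impairs phosphorylation and looks dead, while the phosphopeptide is only 3- to 23-fold weaker, still tighter than a working relative. Scaling from my parent gives a tentative 3 to 25 µM. I'll inject 0.1 to 100 µM, include an unphosphorylated surface, and measure cellular phosphorylation separately on phosphate-affinity gels.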